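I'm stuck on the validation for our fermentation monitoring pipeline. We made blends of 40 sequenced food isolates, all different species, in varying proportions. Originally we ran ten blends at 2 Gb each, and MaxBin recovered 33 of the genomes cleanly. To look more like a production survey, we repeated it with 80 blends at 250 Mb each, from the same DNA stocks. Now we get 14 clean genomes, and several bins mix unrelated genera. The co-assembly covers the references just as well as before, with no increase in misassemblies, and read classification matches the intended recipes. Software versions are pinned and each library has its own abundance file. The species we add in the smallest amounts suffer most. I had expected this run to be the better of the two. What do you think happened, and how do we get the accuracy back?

My best bet is that the individual libraries are now too shallow for MaxBin's abundance model. Both runs total 20 Gb, so the co-assembly held up, but MaxBin uses coverage in each library separately. A 3 Mb genome making up 0.5% of the DNA has dropped from about 3x per blend to 0.4x, so its short contigs get a handful of reads or none. MaxBin multiplies probabilities across samples, and many noisy or zero values can overwhelm the composition signal. That would explain both the mixed genera and the loss of minor species. Shallow libraries don't hurt every binner or community, though, so test this first.

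The quickest test is also the likely fix. Keep the assembly, pool the 80 libraries into about ten groups of eight, and rerun MaxBin with one abundance file per group. You can simply sum the existing depths for each contig. Group blends with similar recipes, because random pooling averages away the contrasts you need. In production, you could group by read classification profiles. A return to around 33 genomes would point firmly to how coverage was divided up.

If pooling doesn't help, check whether the new recipes make some species rise and fall together. Correlate the intended proportions of the species that share bins. If they track closely, add a few deep blends that separate them, or map the original ten libraries to this assembly.

To keep all 80 blends separate, try MetaGen on the raw read counts per contig. Its multinomial mixture model treats low counts and zeros as ordinary sampling, so extra shallow libraries can help it. I'd also try MetaBAT2 and CONCOCT and combine the results with DAS Tool, but give them the pooled groups, since sparse coverage can mislead them too. Raising MaxBin's minimum contig length from 1,000 to 2,500 bp will remove the noisiest contigs. Score every run against your references, which will catch mixing that marker genes miss.

For the production design, subsample the original libraries to 1 Gb, 500 Mb and 250 Mb, keeping the assembly fixed, to see where binning deteriorates. Since that also cuts total depth, simulate 20 Gb split among 5, 10, 20, 40 and 80 blends and compare precision and recall with your intended binner. If you must stay at 250 Mb with MaxBin, build the genome catalogue from pooled or deeper libraries and use the shallow ones to track abundance by mapping.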